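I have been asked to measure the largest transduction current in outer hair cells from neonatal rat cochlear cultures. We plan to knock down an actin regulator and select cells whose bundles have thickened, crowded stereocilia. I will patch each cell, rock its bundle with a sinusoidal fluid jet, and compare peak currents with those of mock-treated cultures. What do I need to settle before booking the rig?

Those thick, crowded stereocilia catch my eye. Immature Gipc3-knockout mouse inner hair cells have them too, and there a sinusoid evokes more current after an excitatory offset step than before it. My bet is that the sinusoid alone misses some working channels, and I suspect my rat cells could behave similarly. Turning up the pressure is a poor answer, since it can pull rows apart and lose current.

My first try will be a short burst, a step toward the tallest row, and the same burst again, in both culture groups. I'll raise the burst amplitude until the peaks flatten, stopping short of splitting the bundle, then enlarge the step gradually until the second response levels off. I'll report both currents and the mean second response divided by the mean first.

Pairs without a step will reveal any effect of repetition, and a small stimulus before and after will check recovery. Sweeps after a split get discarded, and unflattened peaks count as lower bounds. I'll book a pilot session and adopt the step if the gain depends on it and the bundles recover.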